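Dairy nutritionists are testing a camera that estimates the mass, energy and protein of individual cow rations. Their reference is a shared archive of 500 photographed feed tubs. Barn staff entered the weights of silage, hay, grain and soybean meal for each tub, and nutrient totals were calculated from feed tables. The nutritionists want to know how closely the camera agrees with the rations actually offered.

Each reference sums weight times composition over the feeds. An overstated weight therefore adds an error E to each nutrient in proportion to that feed's content, while the camera sees a normal tub.

For k grossly affected tubs among n, mean absolute error gains about kE/n, and residual SD grows from s to about sqrt(s² + kE²/n). If s were 1 kg, typing 150 kg for 15 kg once would make it about 6 kg. Rare slips can therefore dominate direct scoring, although only an audit shows whether this archive has any.

Before viewing predictions, scan each target's quartiles, SD and extremes in every split for impossible rations. Compare individual feeds with usual allowances and their sums with the totals. Examine flagged photographs, correct independently evidenced mistakes, and recompute all totals. Keep real heavy rations, exclude irreparable entries from the corrected copy, and log everything.

With d as prediction minus reference, report mean(|d|), 100 × mean(|d|) / mean(reference), and mean(d) ± 1.96 × SD(d) separately for original and corrected references, with change and exclusion counts. Inspect remaining Bland–Altman outliers, but never remove them for disagreement alone.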